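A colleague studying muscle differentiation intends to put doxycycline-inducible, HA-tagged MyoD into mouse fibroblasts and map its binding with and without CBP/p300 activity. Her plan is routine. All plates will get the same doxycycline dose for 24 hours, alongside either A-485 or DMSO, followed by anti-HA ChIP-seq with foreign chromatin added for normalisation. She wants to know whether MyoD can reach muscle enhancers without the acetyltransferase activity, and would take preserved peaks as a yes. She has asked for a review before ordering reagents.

The plan needs one addition, which is a measurement of MyoD abundance in each arm before any chromatin is prepared.

The reason comes from human thymic epithelial 4D6 cells. There, a 24-hour exposure to A-485 or the degrader dCBP-1 modestly elevates doxycycline-driven Gal4DBD-CTT, a fusion containing the part of Aire that binds CBP/p300. Inhibiting a coactivator can thus leave more of an induced protein. MyoD also binds CBP/p300, but whether it behaves this way in mouse fibroblasts is an open question, and she should presume neither a rise nor stability.

This bears directly on her reading of preserved peaks. More MyoD might compensate for reduced binding, although such compensation is not established. Foreign chromatin controls for technical variation and offers no correction for the amount of MyoD. With abundance unmeasured, preserved peaks would not show that the activity is dispensable.

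The approach used for 4D6 cells is the place to start, checked in her own fibroblasts.

1. She should treat three independent cultures per arm with equal doxycycline, reproducing the full ChIP timetable.
2. She should quantify HA-MyoD on immunoblots of both whole-cell SDS lysates and nuclear fractions, with loading normalised and no saturated bands.
3. She should confirm that A-485 acted in those cultures, for which a drop in H3K27ac will serve.
4. She should judge any rise from the whole-cell lysates, since nuclear recovery can also change with localisation or extractability.
5. If MyoD is level across arms, her original doses stand. If it really differs, she should vary doxycycline in the A-485 plates alone and reblot to find the dose that reproduces the DMSO level.

Doses worked out for Aire in 4D6 cells should not be copied into this system. My recommendation is to order the immunoblot reagents now and proceed to sequencing once both arms contain comparable MyoD.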